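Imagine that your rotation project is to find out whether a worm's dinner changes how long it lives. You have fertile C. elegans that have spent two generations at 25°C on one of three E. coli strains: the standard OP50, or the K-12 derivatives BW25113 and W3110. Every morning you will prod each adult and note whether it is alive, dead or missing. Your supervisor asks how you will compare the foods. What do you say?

Most of you will say logrank. But think about when these animals die. At this temperature, food mostly changes mortality in the first ten days or so of adulthood. Worms that get through that stretch on OP50 tend to last as long as the others, or a little longer. Logrank adds up the early and late differences with equal weight, so it can overlook nearly two days of mean lifespan.

Your first step, and the one that counts most, is to write down in advance that your primary test is the generalized Wilcoxon. At every death time, take one group's observed minus expected deaths, with variance V, and form Z = Σw(O−E)/√(Σw²V). Let w be pooled survival, which starts at one and falls. In R's `survdiff`, you get that with `rho = 1`.

Second, run the foods side by side in independent trials, ideally five or more, and include `strata(trial)`. Compare each K-12 strain with OP50, and correct for the two comparisons.

Third, show the logrank result as well, using `rho = 0`.

Fourth, tell us the size of the effect. Give the difference in Kaplan-Meier mean lifespan with a confidence interval, plus the age when three quarters have died. You cannot turn a logrank p-value or one hazard ratio into a ceiling on days gained.

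Fifth, look at the timing. Average each day's −ln(1 − deaths/number at risk) across trials, and plot it against age on a log scale. Parallel lines mean proportional hazards. A gap that repeatedly opens early and then closes means reduced early mortality, which does not demonstrate slower aging.

Finally, this picture rests on one laboratory's work. If you change temperature, sterilize the worms or start the diets in adulthood, run a pilot, because logrank is better for proportional or late effects. And you never get to choose by comparing p-values.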